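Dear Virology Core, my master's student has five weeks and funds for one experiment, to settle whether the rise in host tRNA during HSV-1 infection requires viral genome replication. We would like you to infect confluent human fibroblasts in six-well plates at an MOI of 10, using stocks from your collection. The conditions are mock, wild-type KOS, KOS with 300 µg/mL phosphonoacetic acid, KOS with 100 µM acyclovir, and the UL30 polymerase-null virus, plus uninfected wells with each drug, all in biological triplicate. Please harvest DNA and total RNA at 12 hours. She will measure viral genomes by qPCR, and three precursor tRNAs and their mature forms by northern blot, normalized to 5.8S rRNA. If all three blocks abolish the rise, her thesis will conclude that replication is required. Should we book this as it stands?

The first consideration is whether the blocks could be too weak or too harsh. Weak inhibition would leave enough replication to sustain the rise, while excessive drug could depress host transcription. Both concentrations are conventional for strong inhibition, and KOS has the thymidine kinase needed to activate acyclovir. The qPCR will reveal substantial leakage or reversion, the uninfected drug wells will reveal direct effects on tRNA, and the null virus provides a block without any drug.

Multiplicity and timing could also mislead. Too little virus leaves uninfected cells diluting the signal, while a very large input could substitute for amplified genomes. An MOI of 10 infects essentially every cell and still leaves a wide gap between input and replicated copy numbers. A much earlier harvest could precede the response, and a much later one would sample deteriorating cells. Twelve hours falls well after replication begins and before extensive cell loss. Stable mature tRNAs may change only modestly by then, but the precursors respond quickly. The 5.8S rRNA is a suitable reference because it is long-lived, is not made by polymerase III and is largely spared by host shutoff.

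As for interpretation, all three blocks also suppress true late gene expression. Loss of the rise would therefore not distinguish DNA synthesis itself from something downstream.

That distinction matters whenever the downstream cause can be supplied without replication. Abundant viral RNA is one candidate, since its quantity depends on both the number of genomes and how heavily each is transcribed. In the proposed conditions, genome number and viral RNA should fall together, and only the first is measured. The thesis would credit one variable without having separated it from the other.

Separating them requires heavy transcription from unamplified genomes. ICP4-deficient HSV-1 provides this through excess immediate-early transcripts, and it can induce tRNA in fibroblasts about as well as wild type, even though polymerase blocks do not. These are experimental findings, drawn from a small body of evidence, that no inspection of this protocol would yield. The link to RNA quantity is only a correlation, and the mutant might act by another route.

The booking should therefore be amended to include an ICP4 mutant in triplicate, at an MOI of 10 and harvested at 12 hours for the same qPCR and northerns. If money is tight, it can replace acyclovir and its uninfected control, with the savings put toward comparing spike-in-normalized viral RNA across infections. A precursor rise without genome amplification would show that replication is dispensable. Loss of the rise everywhere would support dependence only if a nonreplicating infection retained ample viral RNA.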